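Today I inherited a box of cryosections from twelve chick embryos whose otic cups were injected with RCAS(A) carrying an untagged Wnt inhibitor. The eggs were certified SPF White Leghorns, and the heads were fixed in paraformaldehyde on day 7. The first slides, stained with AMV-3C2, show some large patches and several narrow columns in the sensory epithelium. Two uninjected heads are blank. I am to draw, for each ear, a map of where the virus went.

I should draw these maps from subgroup A envelope staining on the spare slides. AMV-3C2 sees the Gag protein p19, and endogenous proviruses commonly make Gag even in SPF embryos. They can produce both broad patches and little columns, so shape tells me nothing.

Do the blank heads help? Hardly, because flockmates differ. If a third of embryos expressed Gag, both controls would still be blank with probability (2/3)², or 44%. The opposite ear cannot exclude a local patch, p27 is co-expressed with p19, and genomic PCR would find the p27 region in nearly everyone. The envelope does discriminate, since the endogenous loci are subgroup E.

First, I will confirm from the plasmid record that the vector is subgroup A, and obtain chicken antiserum specific to it.

Second, I will stain about every fifth section of more uninjected heads for Gag. Eight would miss a one-third prevalence only about 4% of the time. Any positive head becomes my best specificity control, because it should be envelope-negative.

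Third, I will titrate the antiserum on known infected and uninjected sections, starting at 1:5000 overnight at 4°C and detecting with fluorescent anti-chicken IgY. I need a secondary-only slide, as the embryo has IgY of its own. The serum's reputation rests on unpublished experience, so these controls decide whether I trust it.

Fourth, if the serum is unavailable or fails, I will use in situ hybridization against the A-specific regions of gp85.

Finally, I will stain all twelve embryos and outline only envelope-positive territory. Patches with Gag alone will not count as infected. I will check the inhibitor's expression separately on adjacent sections, since envelope does not prove it. If we rebuild the construct, I will suggest a tag, keeping the insert below about 2.5 kb.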